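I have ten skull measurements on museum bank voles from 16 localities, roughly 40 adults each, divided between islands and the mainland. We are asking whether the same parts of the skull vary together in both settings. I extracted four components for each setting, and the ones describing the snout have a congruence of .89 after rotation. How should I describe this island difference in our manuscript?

Don't call it a difference yet. Independently estimated components each bend toward their sample's noise, so perfectly shared ones often score below .95, even when rotated for maximal agreement.

Standardize within localities and run a simultaneous component analysis of all skulls, holding progressively more loading columns equal between islands and mainland. Compare explained variance with the fully separate fit. If the snout component can be held common at little cost, describe it as consistent with shared structure, though small differences remain possible. A steep loss would support an island difference.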